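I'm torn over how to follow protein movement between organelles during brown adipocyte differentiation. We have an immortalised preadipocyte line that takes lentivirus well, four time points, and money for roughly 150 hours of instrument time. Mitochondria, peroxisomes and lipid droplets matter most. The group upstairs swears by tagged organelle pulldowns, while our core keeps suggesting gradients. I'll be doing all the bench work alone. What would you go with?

I'd use fractionation profiling, starting with differential centrifugation plus flotation for lipid droplets. It follows all three organelles in one lysate and shows where proteins go when they leave. Pulldowns would need several lines, and tag abundance and capture efficiency can change as the cells differentiate.

Pelleting takes fewer cells and less time than gradients. Finely stepped spins can also distinguish mitochondria from peroxisomes where a shallow iodixanol gradient struggles, probably because mitochondria are larger. This varies between labs and cell types, so check it in yours.

1. Pilot on preadipocytes and mature adipocytes, starting with one or two 15 cm dishes each. Dounce gently in 250 mM sucrose, 10 mM HEPES pH 7.4 and 1 mM EDTA with protease inhibitors. Adjust the strokes for each stage, since lipid-laden cells break more easily.

2. Clear at 200 g, keeping any floating fat, and float the droplets through a buffer overlay. From the remaining material, collect nine pellets, starting at 1,000 g for 10 minutes and rising to 120,000 g. Keep the supernatant.

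3. Blot for TOMM20, PEX14, PLIN1 or PLIN2, calnexin and LAMP1. Proceed once mitochondria and peroxisomes have distinguishable profiles at both stages. Watch for peroxisomes tracking ER, and lysosomes tracking mitochondria.

4. Run four time points in triplicate, with eleven fractions (including droplets and cytosol) plus a total lysate. Those 144 DIA runs take 108 hours at 45 minutes each including overhead, leaving about 40 for pilots and repeats.

5. Call movement against markers from the same time point, because organelle sizes and densities change. The total lysates help separate relocation from the large rise in mitochondrial protein.

Working alone, process one or two preparations a day, balancing time points across batches and freezing the fractions. Delipidate droplets with cold acetone before digestion, and expect very little material at day zero. Confirm droplet hits by imaging, as brown fat mitochondria cling to droplets.

If key markers overlap, try roughly 10 to 30% iodixanol after pelleting, starting at 100,000 g for three hours, and blot again. Pulldowns become the better choice if you narrow the question to one organelle or need scarce peroxisomal proteins.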